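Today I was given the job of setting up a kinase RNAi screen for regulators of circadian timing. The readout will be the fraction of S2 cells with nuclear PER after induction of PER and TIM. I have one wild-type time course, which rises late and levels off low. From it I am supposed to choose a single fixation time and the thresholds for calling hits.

That curve might reflect too little importin α1, which TIM needs to deliver PER. If so, transport could mask the kinase effects I want. I can only suspect this until I repeat the wild-type series with constitutive full-length importin α1 versus empty vector, including hourly early samples. If entry becomes faster or more complete, I will set my fixation time and thresholds using a fixed importin dose, retaining unsupplemented wells for subtle effects. Importin supply seems not to limit period in flies, so hits will still need confirmation in clock neurons.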